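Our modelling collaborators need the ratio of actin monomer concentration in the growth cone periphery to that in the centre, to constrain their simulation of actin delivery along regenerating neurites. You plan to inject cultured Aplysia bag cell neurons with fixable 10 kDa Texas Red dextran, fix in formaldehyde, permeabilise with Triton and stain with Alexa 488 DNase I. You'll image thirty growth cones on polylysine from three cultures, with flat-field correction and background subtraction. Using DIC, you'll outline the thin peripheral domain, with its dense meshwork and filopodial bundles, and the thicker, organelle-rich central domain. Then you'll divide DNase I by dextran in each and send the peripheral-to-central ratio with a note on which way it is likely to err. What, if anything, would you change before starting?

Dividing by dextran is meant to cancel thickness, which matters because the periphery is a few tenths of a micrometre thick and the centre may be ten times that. The two regions also differ in contents, so ask what each would show if all its monomer were removed. The periphery would still have pointed ends, which bind DNase I. The centre would still have organelles, which are harmless to the ratio only if they do not stain. Nothing in your protocol tests that assumption, and averaging thirty growth cones will not remove a regional background.

You might expect the dense meshwork to be the larger problem, but deduction cannot rank the two. It is an empirical feature of this probe that it labels mitochondria, and that the signal resisting extraction tends to be highest in the centre. The evidence is modest, so measure it in your own cultures.

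Add a sister group of about a dozen growth cones, permeabilised alive for a few minutes in Triton with phalloidin and taxol at marine osmolarity, and only then fixed. Stain and image them alongside the main group. In each domain, compare DNase I intensity directly between the groups, since the extracted cells will have lost their dextran. Report those non-extractable fractions beside the ratio, and say that the uncorrected value probably underestimates peripheral enrichment. I am sure the addition is worthwhile, and reasonably confident of the direction.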